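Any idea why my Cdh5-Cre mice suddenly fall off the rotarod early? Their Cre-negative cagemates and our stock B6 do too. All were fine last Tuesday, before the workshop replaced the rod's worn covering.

The new covering is almost certainly responsible, since all three groups changed together. It is probably slicker, or has changed the rod's diameter. Adhesive odor or a sleeve that slips could also contribute.

Compare it with the old material, check that it cannot twist on the shaft, and time the rotations in case reassembly affected the speed. Ask the workshop to match the original texture and diameter, let any glue cure fully, and retest a few stock B6. Ask for the old covering too, before it gets thrown away.

If you can't match it, retrain everyone for two or three days on a surface they can grip and collect a new baseline. Keep results from before and after the repair separate.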